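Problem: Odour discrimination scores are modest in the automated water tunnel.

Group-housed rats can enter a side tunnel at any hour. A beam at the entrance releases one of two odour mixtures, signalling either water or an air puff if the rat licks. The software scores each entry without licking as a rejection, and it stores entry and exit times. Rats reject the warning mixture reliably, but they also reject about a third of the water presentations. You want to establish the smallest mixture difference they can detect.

Plot the durations of water-odour entries, and look for a sharp peak of brief, lickless ones. Those rats probably never meant to drink, so scoring them as rejections inflates false alarms, lowers d′ and raises the threshold. Before rescoring, set one cutoff just past that peak. Remove all shorter entries, whatever the odour or response, and keep longer lickless ones. If there is no distinct peak, remove nothing. Report both filtered and unfiltered thresholds, because some fast retreats may be real avoidance, especially if they are commoner with the warning odour.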